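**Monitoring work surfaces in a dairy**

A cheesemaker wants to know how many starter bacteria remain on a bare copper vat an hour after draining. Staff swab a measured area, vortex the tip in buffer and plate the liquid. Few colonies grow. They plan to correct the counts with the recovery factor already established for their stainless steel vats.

That factor may badly underestimate the survivors. Swabs and contact plates nearly agree on steel, but on copper, contact plating can yield 100–1,000 times more colonies. Copper-injured cells probably recover when pressed onto gel but die during rubbing and vortexing. Sample separate, equal areas of both metals by both methods, with matched timing, medium and incubation. For each metal, calculate G = mean log10(contact count) − mean log10(swab count). Copper's G minus steel's G estimates the copper-specific effect. The evidence covers few strains, so measure this with your starter before converting counts.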